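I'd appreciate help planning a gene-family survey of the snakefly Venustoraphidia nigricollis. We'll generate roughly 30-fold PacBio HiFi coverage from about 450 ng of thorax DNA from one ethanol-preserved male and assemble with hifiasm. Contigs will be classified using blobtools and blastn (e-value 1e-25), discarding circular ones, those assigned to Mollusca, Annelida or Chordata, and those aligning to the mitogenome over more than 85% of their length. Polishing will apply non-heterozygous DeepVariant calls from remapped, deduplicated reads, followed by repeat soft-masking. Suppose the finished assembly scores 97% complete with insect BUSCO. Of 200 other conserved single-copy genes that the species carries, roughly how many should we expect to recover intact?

Using BUSCO to predict recovery assumes that its genes are about as easy to assemble as yours. Conserved single-copy genes generally lie in unique sequence, so that is reasonable here. HiFi assembly works best with long DNA from one diploid individual. Ethanol storage may shorten your reads, and a male's X will have only about 15-fold coverage, but that is usually enough for unique genes. Both limitations also affect the BUSCO genes, so their cost is already reflected in the score.

The contaminant filter deserves a look because taxonomic assignment relies on having relatives in the database, and snakeflies are sparsely represented. A real contig could get its best hit to a mollusc or chordate and be discarded. That mostly threatens short, repetitive, gene-poor contigs, since those carrying conserved genes should match other insects strongly. More decisively, your 97% is measured after filtering. If the filter had removed a tenth of the conserved genes, BUSCO should have fallen by about a tenth too, and nothing in this procedure selectively spares its markers.

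Polishing could also introduce frameshifts, and BUSCO can call a gene complete despite a small error. However, applying only non-heterozygous calls from the same individual's accurate reads mainly corrects places where the assembly disagrees with the evidence. At a rough residual error rate of one per 100,000 bases, 200 coding sequences of 1.5 kb would contain about three errors altogether, and not all would disrupt a gene.

You should expect about 194 of the 200 to be recovered intact, with roughly 189 to 198 a reasonable range. That estimate applies to conserved single-copy genes and should not be carried over to recently duplicated tandem families. Before reporting any particular gene as lost, search for it in the discarded contigs and raw reads.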